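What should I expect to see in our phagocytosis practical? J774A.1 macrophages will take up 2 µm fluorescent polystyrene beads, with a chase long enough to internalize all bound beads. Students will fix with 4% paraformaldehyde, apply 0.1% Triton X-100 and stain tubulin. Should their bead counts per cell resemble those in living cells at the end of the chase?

Counting small objects after an extraction raises the question of whether they'll stay put, because anything exposed and weakly held can leave with the intended target. EDTA does this to cyanobacterial membranes, taking off their light-harvesting antennae along with part of ATP synthase. Vesicles of your beads' size on the outside of fixed macrophages are vulnerable too, detaching in only 0.01% SDS plus 0.004% Triton.

That loss requires an exposed object with a fragile attachment. Your beads will be inside the cells, caged in crosslinked cytoplasm, and this detergent solution doesn't dissolve polystyrene. Opening the surrounding membranes won't set them free.

Expect essentially the same counts as in living cells. Use your usual Triton step, and have students count through each cell's full depth.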